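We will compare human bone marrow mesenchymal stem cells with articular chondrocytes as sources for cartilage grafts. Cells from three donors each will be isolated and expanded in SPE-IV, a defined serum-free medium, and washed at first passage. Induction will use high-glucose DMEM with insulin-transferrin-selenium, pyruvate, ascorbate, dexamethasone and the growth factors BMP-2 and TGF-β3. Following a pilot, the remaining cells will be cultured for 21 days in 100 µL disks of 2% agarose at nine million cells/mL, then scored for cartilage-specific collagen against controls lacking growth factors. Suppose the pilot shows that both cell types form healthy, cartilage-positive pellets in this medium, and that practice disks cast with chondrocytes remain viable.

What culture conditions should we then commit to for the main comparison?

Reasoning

The pilot would show that the medium supports cartilage formation by both cell types and that chondrocytes tolerate casting. What remains is whether the disks treat both types fairly.

Each disk holds 900,000 cells. At roughly 0.1 to 0.3 picomoles of glucose per cell per hour, they use about 2 to 6 micromoles daily, against 25 in each millilitre of medium, so ordinary feeding should suffice. With the centre a millimetre or two from the surface, glucose arrives within about an hour. Growth factors are a few nanometres across and agarose pores around a hundred, so they should penetrate early in the 21 days. Casting heat also seems minor, since the chondrocytes survived it.

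Spacing matters more. Nine million cells per millilitre gives each cell about 110,000 cubic micrometres, putting neighbours nearly 50 micrometres apart. Cells about 15 micrometres wide will therefore mostly touch nothing but agarose, which offers no integrin binding sites. The medium supplies no serum fibronectin or vitronectin, and washing removes soluble attachment factors left from expansion. Chondrocytes normally live rounded and isolated, and quickly build their own surrounding matrix. Undifferentiated stem cells depend more on attachment and could die within days, before making enough matrix. Pellets hide this weakness by providing contacts immediately, so neither pilot result tests it. Low collagen could then reflect death in this gel and be mistaken for poor capacity to differentiate.

I would not yet commit to serum-free disks. Stem cell loss is far from certain, but plausible enough to check before spending the remaining cells. I would first cast small stem cell disks from each donor in induction medium with and without 10% serum, counting live and dead cells on days one and seven. If survival holds without serum, keep the planned conditions. If only serum preserves it, include serum for both cell types and their controls, accepting that it may dampen cartilage formation.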